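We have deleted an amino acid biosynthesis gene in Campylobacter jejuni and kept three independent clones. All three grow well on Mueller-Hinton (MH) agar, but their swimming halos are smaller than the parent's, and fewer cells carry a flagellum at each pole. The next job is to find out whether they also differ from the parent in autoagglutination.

1. Harvest overnight plates of the parent, the clones and an aflagellate control into MH broth. Independent clones guard against phase variation.
2. Prepare triplicate glass tubes at OD600 1.0 in 5 mL of **MH broth with 0.002% Tween-20** (10 µL of 1% stock). This choice matters most, because partly flagellated mutants can settle normally in phosphate-buffered saline (PBS) or plain broth.
3. Remove the top 1 mL immediately and read its OD600 against the same medium to establish a baseline.
4. Leave the tubes undisturbed in air at room temperature so that clumps can sink.
5. Read the top 1 mL at **24 hours**, the primary endpoint, and at 48 hours, when the gap may have closed.
6. Calculate percent autoagglutination as 100 × (initial OD − later OD) / initial OD. A partial defect falls between parent and control.

Evidence for this recipe is limited to one gene, so pilot PBS and plain broth alongside it. Then fix the conditions, repeat with fresh cultures and report every medium. A negative result in one medium does not establish normal flagella.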